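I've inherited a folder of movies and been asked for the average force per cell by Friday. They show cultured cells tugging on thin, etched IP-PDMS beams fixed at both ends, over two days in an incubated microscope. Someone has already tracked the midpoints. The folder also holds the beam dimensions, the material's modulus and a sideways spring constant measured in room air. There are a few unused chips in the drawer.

A quick multiplication by that spring constant could make every force about six times too large. It describes a beam in air, and these beams become much easier to bend once they are under liquid. Incubation should add little to that change, so my priority is getting a spare chip wet and onto the AFM.

I'll turn it on edge and use a calibrated tipless cantilever close to the expected wet stiffness. Slow presses on the substrate and at midspan give me S, the rigid slope over the beam slope. With cantilever stiffness k_c and tilt θ, I get k = k_c/[(S − 1)cos²θ], and each force is k times the tracked displacement. I'll check linearity over that range and stability in warm medium.

Could the modulus save me the trouble? No, because a wet beam can be three to eight times stiffer than calculations without prestress suggest. I won't borrow a stiffening factor from them either.

If the AFM is booked, I'll divide the air value by six and call Friday's figure provisional, since that ratio comes from a single design.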